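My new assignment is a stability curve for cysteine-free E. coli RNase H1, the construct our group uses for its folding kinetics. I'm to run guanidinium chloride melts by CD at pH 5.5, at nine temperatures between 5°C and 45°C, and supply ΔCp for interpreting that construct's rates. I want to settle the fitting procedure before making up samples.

With RNase H1, I remember, cold melts can lower the fitted ΔCp because the wild type's apparent ΔG levels out beneath 15°C. But that depends on cysteine 63. My protein has no cysteines, and the number is wanted for this same construct, so the concern doesn't apply.

Its ordinary loss of stability in the cold helps pin down the curvature, and discarding those melts would waste information. I'll extract a two-state ΔG at each temperature, fit all nine to the Gibbs-Helmholtz equation, and hand over ΔCp with its uncertainty.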